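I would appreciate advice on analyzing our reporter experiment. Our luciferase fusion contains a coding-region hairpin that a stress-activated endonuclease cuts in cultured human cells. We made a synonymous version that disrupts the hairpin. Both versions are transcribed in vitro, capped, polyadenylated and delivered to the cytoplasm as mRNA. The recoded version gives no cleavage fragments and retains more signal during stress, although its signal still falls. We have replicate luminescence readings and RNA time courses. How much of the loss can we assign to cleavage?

The detail that matters is that you deliver finished mRNA to the cytoplasm. It is neither transcribed nor processed in the nucleus, where the spliceosome acts.

With a gene expressed in the nucleus, I would be wary of this design. Synonymous edits can introduce a 3′ splice site which, paired with an upstream donor, diverts transcripts into decay. Rescue then understates cleavage even though the fragments have disappeared. That situation calls for checking splice motifs, comparing a short in-frame deletion and disabling the donor. Your RNA bypasses that machinery, so those controls are unnecessary and the direct comparison is appropriate.

1. Confirm that the two RNA preparations have similar integrity, capping and tail length, and that you delivered equal amounts. Differences here would affect expression regardless of the hairpin.

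2. Check that your fragment assay clearly detects cleavage of the original reporter at the same stress dose and times used for luminescence. The absence of fragments from the recoded reporter is then informative.

3. Within each independent transfection, normalize luminescence to your delivery control. Divide each reporter's stressed value by its own unstressed value to obtain the fraction of signal retained. This accounts for baseline differences in translation between the versions.

4. Subtract the original reporter's retained fraction from the recoded reporter's. Divide by one minus the original's retained fraction. The result is the share of signal loss prevented by blocking cleavage at that time point.

5. Fit decay rates to the full-length RNA time courses, and check that the recoded RNA lasts longer under stress, in keeping with its luminescence.

6. Report the estimate with uncertainty across independent transfections, giving the stress dose and sampling time.

The remaining drop can reflect other effects of stress, including reduced translation. You can use the synonymous reporter as it stands and interpret its rescue in the usual way.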